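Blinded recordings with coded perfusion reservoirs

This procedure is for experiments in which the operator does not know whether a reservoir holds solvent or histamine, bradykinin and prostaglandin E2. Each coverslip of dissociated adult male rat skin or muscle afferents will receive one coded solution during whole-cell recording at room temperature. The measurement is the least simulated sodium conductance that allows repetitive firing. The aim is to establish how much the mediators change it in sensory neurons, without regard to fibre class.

1. Fix eligibility at a diameter above 30 µm before assigning codes. This choice matters most. The mediators reduce the threshold by about half to two-thirds in medium–large cells, against a third or less in small cells. Small neurons are tempting because many are nociceptors, but their response is easily missed, and blinding does nothing to enlarge it.

2. Confirm transient spiking at baseline, since the assay measures the conversion to repetitive spiking. Schedule five eligible cells for every three you need. The others will not convert at any conductance the recording can bear.

3. Adjust steady current until the cell sits at −65 mV. Determine rheobase to within 50 pA using 0.5 s pulses. This gives every cell a common starting voltage and a stimulus matched to its own spike threshold.

4. Deliver 2 s pulses at rheobase while raising a NaV1.3-like dynamic-clamp conductance. Stop at the first value giving more than three spikes. Divide it by capacitance to allow for membrane area, and log the result as g*.

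5. Open the coded reservoir. The active solution contains 10 µM of each mediator, and the solvent runs on the same schedule to reveal drift.

6. Repeat steps 3 and 4 in full, whatever you think the reservoir holds. The mediators depolarise cells, and the earlier pulse may no longer correspond to rheobase.

7. Record zero if repetitive firing now needs no added conductance. This is a valid response, so the cell stays in the dataset.

8. Subtract the second g* from the first. This difference remains usable at zero, where logarithms fail. Tabulate any small cells separately, as pooling would dilute the effect.

9. Break the code, compare the differences between solutions, and report the result for medium–large, putative A-fibre neurons.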